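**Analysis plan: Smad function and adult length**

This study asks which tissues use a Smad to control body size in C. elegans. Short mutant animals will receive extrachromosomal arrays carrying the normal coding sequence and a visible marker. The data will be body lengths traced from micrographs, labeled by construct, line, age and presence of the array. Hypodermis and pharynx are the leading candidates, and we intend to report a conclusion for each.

A promoter can be demonstrably active in hypodermis and still produce no length rescue when it drives a Smad. The collagen promoters rol-6 and dpy-7 carry this risk, so testing one customary driver per tissue could wrongly exclude the hypodermis. Expression tied to molting may be responsible, although this has not been tested.

**Primary comparisons.** Our first hypodermal driver will be elt-3. Pharyngeal expression will use myo-2 plus marg-1, covering muscle and marginal cells. We will test drivers separately and then co-inject them. Every hypodermal construct, including any that fails alone, will enter a comparison of the pharyngeal mix with and without it.

**Materials.** We will use a null allele, because missense protein could interfere. All constructs will share a cassette that keeps small introns and lacks large ones, which may hold enhancers. Its function, with any tag, will be verified under the native promoter.

**Sampling.** Several lines per condition will be established by picking fluorescent larvae, avoiding selection on adult size. Synchronized animals kept at 20°C will be imaged 96 hours after egg laying and again when all are laying, near 120 hours. The later reading guards against inflation from faster maturation of rescued animals.

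**Calculation.** For each line, percentage gain will equal 100 × (transgenic mean / non-transgenic sibling mean − 1). Native-promoter gain will be the benchmark.

**Decision rules.** Reproducible gain alone, even if partial, or extra gain in combination will support a tissue's ability to contribute. Neither will be taken as proof of a normal requirement. No tissue will be rejected on a single driver's failure. A rescuing non-hypodermal promoter must show no hypodermal reporter signal at long exposure and must fail to correct dpy-7 mutants when expressing dpy-7.

**Uncertainty.** Findings vary among laboratories, and the case against dpy-7 is weaker than that against rol-6. We will therefore include both beside elt-3 to check the ranking in our strain.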